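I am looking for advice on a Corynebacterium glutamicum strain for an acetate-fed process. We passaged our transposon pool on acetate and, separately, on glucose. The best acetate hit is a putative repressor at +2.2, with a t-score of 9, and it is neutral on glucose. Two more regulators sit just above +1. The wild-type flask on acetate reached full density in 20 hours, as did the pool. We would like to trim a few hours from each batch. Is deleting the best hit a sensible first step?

Scores like yours arise from competition: each is approximately the number of doublings a mutant gained or lost relative to a typical member of the pool. Their meaning therefore depends on what that typical member was doing. If it could not grow at all, a very poor grower could top the table, and you would have reason to delete a weaker second repressor along with the winner from the outset.

Your wild type finished on acetate in the same time as the pool. The background was growing and the whole pathway already operates, so your best mutant gained about two doublings on healthy competitors. You can take the ranking at face value.

Make one in-frame deletion of that repressor and verify it by sequencing. Grow it beside the wild type in replicate, using matched precultures and your process concentration of acetate. Record lag, growth rate, final density, and the time at which acetate runs out. Include glucose to reveal any cost, and restore the gene to confirm that it explains any improvement. The other two regulators can wait.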